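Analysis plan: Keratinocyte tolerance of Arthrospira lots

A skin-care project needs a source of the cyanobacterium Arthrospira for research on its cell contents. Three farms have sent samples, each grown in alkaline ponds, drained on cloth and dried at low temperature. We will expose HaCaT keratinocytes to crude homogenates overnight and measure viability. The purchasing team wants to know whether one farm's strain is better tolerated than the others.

Biomass that is only drained before drying keeps the solutes from the pond water clinging to it. Direct homogenisation could therefore rank the farms by carryover, which cannot be filtered from a lysate and may shift tolerance by orders of magnitude.

We will first wash every lot twice in isotonic medium at 10% w/v, mixing gently, pelleting at the lowest workable speed and keeping the liquid. We will then restore the volume, bead-homogenise at 4°C, verify breakage and clear debris at 200 × g for 10 minutes.

Washed and unwashed preparations will be compared overnight across tenfold dilutions from 1% to 0.0001%, based on starting powder weight, with finer steps near the threshold. The washed limits will determine the ranking.

Salts are an unconfirmed cause, and the benefit for this material needs checking. We will test the washes at equivalent doses and wash again if the last remains toxic. Dried Arthrospira can leak, so we will also compare protein and pigment between fractions. Strongly blue washes would warn that improved tolerance may reflect lost cell contents.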